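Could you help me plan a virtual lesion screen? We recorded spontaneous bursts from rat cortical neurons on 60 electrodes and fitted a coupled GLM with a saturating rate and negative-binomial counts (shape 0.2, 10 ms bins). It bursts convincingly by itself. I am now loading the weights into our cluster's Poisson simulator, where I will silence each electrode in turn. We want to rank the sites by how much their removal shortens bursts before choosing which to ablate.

Restore the count distribution before ranking anything. Its runs of empty bins appear to end bursts, while saturation blunts its large counts. With your weights and plain Poisson draws, expect frequent, prolonged bursts, which would distort every lesion's baseline.

For each electrode and bin, independently draw g from Gamma(shape 0.2, scale 5), then sample Poisson(gλ), where λ is the predicted mean. Avoid refitting under Poisson, which will probably leave very few bursts to shorten.

The evidence is qualitative, so run the intact model with both samplers and check durations against your recording. Then start silencing sites.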